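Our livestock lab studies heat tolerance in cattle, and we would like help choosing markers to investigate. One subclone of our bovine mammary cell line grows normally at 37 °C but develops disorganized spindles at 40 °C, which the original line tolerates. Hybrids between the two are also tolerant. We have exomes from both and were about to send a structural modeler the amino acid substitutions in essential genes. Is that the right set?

That set could omit the cause. Your subclone may completely lack a protein that spindles need at 40 °C but can spare at 37 °C, where essentiality is usually scored. Return to all homozygous or hemizygous changes unique to the subclone, restoring premature stops, frameshifts, canonical splice variants and damaging substitutions in nonessential genes. Shorten the list by looking for roles in microtubules, centrosomes and related division machinery. Test those genes by adding back wild-type cDNA at 40 °C, alongside well-matched candidates from your original set, since a heat-labile protein remains possible.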